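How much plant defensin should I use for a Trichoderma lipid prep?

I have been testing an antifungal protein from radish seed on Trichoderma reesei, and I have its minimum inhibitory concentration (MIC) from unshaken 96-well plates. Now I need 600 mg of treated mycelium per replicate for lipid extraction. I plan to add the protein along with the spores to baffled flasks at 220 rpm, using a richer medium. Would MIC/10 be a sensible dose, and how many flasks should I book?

Best answer: Titrate in those baffled flasks first, and go well below MIC/100. Keep the volume, speed, medium, spore density and harvest time that you intend to use. Start with a protein-free flask and serial twofold dilutions from MIC/16 to around MIC/1,000, then widen the range if you miss partial growth.

The reason is that an antifungal protein can be far more potent in shaken flasks than in still wells. A sixtieth of the MIC can leave nothing to filter, and even a little under a hundredth can leave just a few percent of the usual mass. More nutrients and spores may not save the culture. That knowledge comes from another protein and mold, and the cause is unknown, so your defensin may behave differently. The pilot will tell you.

Weigh what grows and pick a dose that inhibits consistently with a workable yield. Divide 600 mg by that yield and round up. If you got 80 mg per flask, you would book eight per replicate. If you only care about immediate lipid changes, treat grown mycelium for one to three hours instead.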